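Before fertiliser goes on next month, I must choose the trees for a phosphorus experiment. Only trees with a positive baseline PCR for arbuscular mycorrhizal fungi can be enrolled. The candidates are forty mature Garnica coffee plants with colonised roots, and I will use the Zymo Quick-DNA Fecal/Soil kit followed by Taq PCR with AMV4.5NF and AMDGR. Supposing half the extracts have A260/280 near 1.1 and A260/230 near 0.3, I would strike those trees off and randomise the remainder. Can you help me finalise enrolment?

Leave all forty on the list until you have gels. In colonised roots of mature Garnica, this kit yields DNA that gives the mycorrhizal band despite such readings. Your rule would shrink the experiment by excluding eligible trees.

1. Prepare every low-ratio extract at full strength and diluted 10-, 50- and 250-fold. Amplify each level twice, once alone and once with added DNA known to contain amplifiable target.
2. Accept the run only if the added DNA amplifies by itself and the water control is blank.
3. Count a tree as positive when its extract alone gives a band of about 300 bp. Note the dilution, and sequence one band to verify the product.
4. For an extract with no band of its own that suppresses the added target, clean up or re-extract. Try greater dilution first only if the 250-fold level still suppresses it.
5. If only the added target amplifies, unhindered even at full strength, recheck colonisation and re-extract, because native target is scarce or missing.

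Then randomise all the positive trees, whatever their ratios.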